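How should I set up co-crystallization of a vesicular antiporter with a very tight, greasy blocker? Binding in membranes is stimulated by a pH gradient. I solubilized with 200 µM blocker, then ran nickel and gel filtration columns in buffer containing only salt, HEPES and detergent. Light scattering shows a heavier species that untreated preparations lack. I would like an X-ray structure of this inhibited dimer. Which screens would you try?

Before screening, add blocker to the purified protein. Try two hours on ice at 100 µM, making sure drug exceeds binding sites. Crystallography reports what remains bound, and even a supposedly irreversible compound can be missing after your procedure, because membrane kinetics need not carry over into detergent. Losing the gradient doesn't rule out loading now, as it may only accelerate binding.

Also, don't call that peak a dimer yet. Extra mass could be a host complex captured during extraction, with your binding site still vacant. Look for color, run a gel, and have the mass spectrometry searched against every host protein. If you find a partner, test its relevance by colocalization and co-immunoprecipitation.

Then set trays with both redosed and untouched material. Phase with a ligand-free model and inspect the difference density before placing blocker. That comparison matters because support for this advice is narrow, the dose is only a starting point, and reports from different groups conflict.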